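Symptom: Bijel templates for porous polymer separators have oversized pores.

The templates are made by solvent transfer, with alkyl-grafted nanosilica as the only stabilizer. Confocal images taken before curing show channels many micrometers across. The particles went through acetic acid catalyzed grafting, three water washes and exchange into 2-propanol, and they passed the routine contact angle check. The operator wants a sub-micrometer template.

Suspect leftover acidity, since such washes stop near pH 3. Dose the next batch with 0.1 M NaOH to pH 7–8 while it is still aqueous, then exchange into alcohol. The extra ionization carries over and can cut pore width by a factor of about ten, contrary to what electrostatic repulsion from the interface would suggest. A passing contact angle does not exclude this fault, because angles move little with pH. The remedy is unverified for monomer mixtures, so confirm it by imaging templates across several pH and grafting values.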